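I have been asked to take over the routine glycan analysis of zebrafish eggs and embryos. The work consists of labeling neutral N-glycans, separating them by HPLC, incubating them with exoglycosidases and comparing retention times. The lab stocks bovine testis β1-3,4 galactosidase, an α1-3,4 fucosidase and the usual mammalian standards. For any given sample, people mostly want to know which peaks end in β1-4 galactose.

What would a peak that stays put really tell me? It would show only that these enzymes couldn't cut it. Zebrafish can add a β1-4 galactose on top of the Lewis x galactose, and the bovine enzyme misses it despite the specificity on the label. Removing fucose first would rescue ordinary Lewis x, but the added residue protects that fucose too. Mammalian standards would digest happily throughout.

So my routine needs masses. Any hexose beyond the three core mannoses and one galactose per antenna earns a closer look, although it might be mannose. If a peak withstands fucosidase followed by galactosidase, I'll look by MS/MS for a Hex2HexNAc1dHex1 antenna fragment.

That still leaves linkage. I need a β1-4-specific enzyme that I have watched cleave a known Galβ1-4Gal glycan, or else authentic standards or methylation analysis with NMR. I have no figure for how often caps get missed, so I can't simply correct the totals.

I'll reserve "absent" for peaks excluded by composition, structure or digests validated on capped and fucosylated antennae. Undecided ones will be "resistant, unresolved."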